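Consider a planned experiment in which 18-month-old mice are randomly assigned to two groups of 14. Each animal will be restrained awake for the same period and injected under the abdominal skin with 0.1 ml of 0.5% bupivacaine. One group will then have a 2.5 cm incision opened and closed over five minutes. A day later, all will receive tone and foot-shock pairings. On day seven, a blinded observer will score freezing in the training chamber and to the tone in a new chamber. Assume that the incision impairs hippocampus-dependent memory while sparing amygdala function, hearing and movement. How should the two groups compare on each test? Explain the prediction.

The incision group should freeze less than controls in the training chamber, but the groups should freeze about equally to the tone in the new chamber.

Remembering the context requires the hippocampus as well as the amygdala, so hippocampal impairment weakens that response. Associating a tone with a shock depends mainly on the amygdala and auditory pathways, which are spared. Because movement is also intact, the freezing scores can be compared fairly.

Some bupivacaine will be absorbed, but both groups receive the same dose, and it will be largely cleared before training a day later. It therefore would not explain the difference, and the selective contextual deficit can be attributed to the surgery.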